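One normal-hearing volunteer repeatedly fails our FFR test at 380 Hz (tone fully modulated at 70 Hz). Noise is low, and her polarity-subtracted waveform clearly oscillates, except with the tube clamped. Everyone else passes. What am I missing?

My best bet is that she has a good response, but mostly at frequencies your test doesn't score. Your stimulus contains 310, 380 and 450 Hz, and the subtracted waveform can follow any of them. A neural response at a sideband alone still counts as an FFR and is compatible with normal hearing. The scalp FFR sums several sources with different delays, including the cochlear microphonic, and in an individual these may nearly cancel at one frequency. A dip at 380 Hz would leave the sidebands oscillating clearly while the carrier bin fails. The clamp result argues against electrical artefact.

Plot the spectrum of her existing subtracted average beside one from someone who passes. Peaks at 310 or 450 Hz with little at 380 Hz would support this. On 50 Hz mains, rely on 310 Hz, since 450 Hz is a mains harmonic. Then move the carrier about 50 Hz each way, keeping level and modulation fixed. Cancellation should ease as the frequency shifts. Moving the reference from mastoid to the nape, or vice versa, may also restore it by changing the mix of sources.

If she does have a clear 380 Hz peak, look at the scoring. A noise estimate that includes the sidebands penalises someone whose sidebands are strong, so use bins within about 30 Hz of the carrier, skipping mains harmonics. A template or fixed-lag correlation can reject a response with unusual phase, so allow the lag to vary or test phase coherence across sweeps. Also confirm that the test uses the same time window in which you see the oscillation.

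Clamping removes the cochlear microphonic as well as the neural response, so check the onset after allowing for tube delay. A neural response starts after roughly 5 to 10 ms, and a microphonic within about 1 ms. A 70 Hz peak in the added waveform is further reassurance. If you find only a microphonic, run a click ABR with separate polarities and refer her to audiology if it's abnormal.

Otherwise, count a response at the carrier or any sideband clear of mains harmonics, or add a second carrier. Correct for the extra comparisons, apply that rule to everyone, and report which frequencies passed.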